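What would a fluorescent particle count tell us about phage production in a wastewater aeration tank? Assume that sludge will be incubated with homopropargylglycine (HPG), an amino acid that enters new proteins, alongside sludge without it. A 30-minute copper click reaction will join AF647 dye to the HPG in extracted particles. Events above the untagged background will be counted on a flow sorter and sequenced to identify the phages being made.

Reading a low count as low production would confuse being made with being detected. For equal sample volumes, let N be the new phages passing through the sorter and f the fraction bright enough to cross the threshold. Then:

Tagged positives − control positives ≈ N × f.

The fraction depends on brightness relative to background. In Pacific coastal seawater, clicking for six hours instead of 30 minutes raises the former and lowers the latter, and the viruses remain sequenceable. Should sludge respond likewise, the short reaction would undercount.

Equal portions of one concentrate share N, so differences in their net counts reflect f. Therefore, divide both tagged and untagged concentrates between 30 minutes and six hours. Use identical reagents, argon purging, washes and settings, and compare net counts and separation using each duration's own control.

A student might ask, "What makes the longer one better in seawater, and do we need to know before choosing?"

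Time itself probably does it, perhaps helped by oxygen removal, and the drop in background is unexplained. The choice doesn't depend on the explanation, because you measure separation directly. Keep 30 minutes unless six hours separates better and a small sort yields viral sequences, in which case take six.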